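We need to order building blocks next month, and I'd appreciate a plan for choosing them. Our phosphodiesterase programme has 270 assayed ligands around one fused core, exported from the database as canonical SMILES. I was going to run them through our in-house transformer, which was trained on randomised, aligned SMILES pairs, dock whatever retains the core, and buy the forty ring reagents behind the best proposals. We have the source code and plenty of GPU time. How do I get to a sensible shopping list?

Your list can only contain rings that the generator proposes on your core, so fix the inputs before docking anything. This sort of model probably reproduces the early part of a string and varies the later part. Canonical exports often lead with a substituent, so many samples may keep your old ring and damage the core. Filtering removes those molecules but cannot supply the missing ideas. Leading with the core may recover several times as many relevant scaffolds per ligand.

1. Express the fused core as a substructure query and record its atoms in each ligand.
2. Make many random atom orderings with RenumberAtoms in RDKit, writing each with canonical=False.
3. Compare the matched atoms with _smilesAtomOutputOrder and retain strings that open with the core. A core root is not enough, as the string may exit early. Where branches always intervene, take the earliest completion.
4. Choose one such string per ligand. Dividing the budget among several is untested.
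5. For a smaller additional gain, pass the opening core tokens to the decoder as already generated. Make sure they neither lock in a substituent nor seal a coupling position.
6. Draw about 5,000 multinomial samples per ligand at temperature 1.2, abandoning irreparably invalid partial strings. A few hundred will miss more scaffolds.

The evidence behind this is slim, so pilot it before spending money. On a few ligands at full budget, try canonical, randomly rooted, core-first and forced-prefix inputs with both sampling and beam search. For each input, calculate the fraction of your distinct known Bemis–Murcko scaffolds recovered, omitting its own from numerator and denominator. Average these, and note pooled recovery separately.

If core retention and recall both improve, run the full series. Dock the unique core-bearing proposals, group the promising ones by required reagent, and choose forty varied, available blocks compatible with your coupling chemistry.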